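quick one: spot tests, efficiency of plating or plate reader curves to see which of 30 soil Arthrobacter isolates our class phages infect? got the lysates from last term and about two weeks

Use spot tests with serial dilutions on all 30 isolates, then measure efficiency of plating (EOP) on the positives. Dilutions reveal individual plaques, whereas a clear spot of neat lysate can reflect killing without replication. Plate reader curves are better for following killing over time in a few pairs, as soil isolates often clump and grow at different rates.

1. On days 1 to 3, start cultures from single colonies and titre the lysates on their original host. Aim for at least 10^8 PFU/ml, and amplify any that have fallen well below that. Try a lawn of each isolate now to identify slow growers.

2. On days 4 to 7, run the screen. Mix 200 to 500 µl of fresh culture with 3 to 4 ml of 0.4% top agar at about 50 °C. Use your class medium, typically PYCa, keeping the calcium because many phages need it. Spot 3 µl of neat lysate and the 10^-2, 10^-4 and 10^-6 dilutions, plus a buffer control. Include the original host in every session.

3. Incubate at 25 to 28 °C, since many soil Arthrobacter grow poorly at 37 °C. Photograph at 24, 48 and 72 hours, scoring plaques, clearing without plaques, or no effect.

4. On days 8 to 12, repeat positive and doubtful pairs with a full tenfold series on three independent cultures. EOP is the titre on the isolate divided by the titre on the original host that day. Use whole plates if plaques are too large to count in spots.

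Keep the last two days for repeats. Report clearing without plaques as unconfirmed, and don't be surprised by mostly negative results, as these phages often have narrow host ranges. If an isolate won't form a lawn, try a heavier inoculum or a liquid growth curve with and without phage.

Let the spots soak in completely before moving the plates, or they will run together.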